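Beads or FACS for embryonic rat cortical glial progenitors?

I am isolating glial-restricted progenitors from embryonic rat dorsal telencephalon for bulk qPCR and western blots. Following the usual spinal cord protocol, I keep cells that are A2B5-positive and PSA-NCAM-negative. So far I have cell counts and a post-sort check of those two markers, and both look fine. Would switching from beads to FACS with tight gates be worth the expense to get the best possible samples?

**Best answer:** Spend the money on a week of cell culture. Young neurons in dorsal telencephalon have the very surface phenotype you are gating on, so no instrument can separate them using those two antibodies. Even at E15, the most favourable age, expect only a fifth or so of your cells to be non-neuronal. That estimate rests on limited evidence, but a βIII-tubulin stain of your next sort will give you your own figure.

What does distinguish the populations is how well they stick and survive. Seed your bead-selected cells onto fibronectin/laminin in DMEM/F12 containing N2-type supplements and bFGF at 10 ng/mL. Keep them at 37°C for around seven days, split them twice, and throw away whatever floats. Progenitors expand while neurons die or fail to reattach. Leave out serum, which induces astrocytes, and never replace bFGF with PDGF-AA, which favours the neurons.

Before harvesting, repeat the stain on a parallel well. Finding no positives in 300 cells puts contamination below about 1% with 95% confidence. Match the schedule across replicates, and report that your measurements describe cultured progenitors.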